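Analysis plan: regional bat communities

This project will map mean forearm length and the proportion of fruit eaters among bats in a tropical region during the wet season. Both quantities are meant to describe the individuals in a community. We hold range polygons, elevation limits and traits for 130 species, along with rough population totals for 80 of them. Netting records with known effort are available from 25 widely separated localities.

Primary estimate. We will trim ranges to their elevation limits and overlay them on an equal-area grid, retaining species without population totals. All S species in a cell will receive the same weight, 1/S. Mean forearm length will be the sum of their lengths divided by S, and the dietary proportion will be the number of fruit-eating species divided by S.

Rationale. Population per unit of range is a poor guide to numbers at any one locality, and using it as a weight can introduce substantial error. Omitting abundance creates bias only insofar as abundance covaries with the trait.

Validation. This choice rests largely on evidence from birds and needs checking in bats. Within localities, we will relate log capture rate to forearm length by correlation and to diet by analysis of variance. We will then regress mapped values on capture-weighted values, reporting R² and slope and noting that nets catch species unevenly. Population weights will replace the primary estimate for a metric only if they validate better, including when both versions use the same 80 species.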